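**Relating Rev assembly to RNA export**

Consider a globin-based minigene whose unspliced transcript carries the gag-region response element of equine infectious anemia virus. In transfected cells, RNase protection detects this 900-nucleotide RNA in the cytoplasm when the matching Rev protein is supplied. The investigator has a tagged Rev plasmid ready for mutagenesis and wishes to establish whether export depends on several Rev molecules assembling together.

Begin with an assembly mutant that can reach the nucleus. Either append an SV40 nuclear localization signal to the C-terminus of full-length L95D, or introduce E109K. L95D alone is unsuitable, because it also disrupts nuclear localization and therefore makes even tolerant transcripts appear dependent.

The two choices err in opposite directions. The fusion is severely defective in assembly but only partly relocalized, so a small deficit proves little. E109K localizes normally but still assembles weakly, so it may overlook a requirement.

Confirm these properties by immunofluorescence and by co-immunoprecipitation of differently tagged copies. Then quantify cytoplasmic, nuclear and total RNA over a dose series, including wild-type Rev, no Rev, and short and long control transcripts. The evidence for dependence is a deficit well beyond that of the short control.

The verdict belongs to the RNA tested, since longer transcripts tend to be more demanding. With the gag-region element, E109K can go from fully active at a few hundred nucleotides to impaired at a little over a thousand. The outcome at 900 must be measured.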